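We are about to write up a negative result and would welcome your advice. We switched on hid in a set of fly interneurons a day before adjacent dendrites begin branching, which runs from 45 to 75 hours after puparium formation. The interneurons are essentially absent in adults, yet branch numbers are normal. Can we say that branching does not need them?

You cannot say so yet. Dying neurons can offer contacts for days, and around half their membrane signal may outlast the first two, although evidence across cell types is sparse.

Add an earlier driver, coexpress membrane GFP, and sample both lines at 45, 60 and 75 hours. Normalize each brain's mean GFP to its neuropil counterstain at matched region and depth. Loss equals one minus the ablated average divided by the same-age control average. Recount branches with the driver that removes most during branching without disrupting layers, and claim independence only for largely cleared stages.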